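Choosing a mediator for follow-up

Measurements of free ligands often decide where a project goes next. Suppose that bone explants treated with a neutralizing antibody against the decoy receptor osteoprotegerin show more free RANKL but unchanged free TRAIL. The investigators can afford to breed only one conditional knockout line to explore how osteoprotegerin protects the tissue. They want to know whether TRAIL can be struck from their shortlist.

That decision requires evidence that the antibody releases TRAIL. An antibody may free one ligand while another stays bound, so the shortlist could merely reflect the reagent.

Load immobilized osteoprotegerin with each ligand separately, then add antibody or isotype control at the explant dose, holding ligand constant. Wash and measure what remains. After background subtraction, the displaced fraction equals 1 − (antibody signal / isotype signal). If TRAIL resists, its unchanged level excludes neither sequestration nor a biological role. Keep it as a candidate, and measure its complexes directly before committing to a line.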